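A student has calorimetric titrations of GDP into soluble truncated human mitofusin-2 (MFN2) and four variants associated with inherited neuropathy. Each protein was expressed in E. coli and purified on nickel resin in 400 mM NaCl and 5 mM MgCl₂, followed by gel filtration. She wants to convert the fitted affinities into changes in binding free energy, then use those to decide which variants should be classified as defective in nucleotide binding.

**1. Can she classify the variants from these titrations?**

Not yet. In those buffers, MFN2 retains bacterial nucleotide and emerges mostly dimeric, because it releases GDP slowly and stays paired after hydrolysis. Filled sites reduce the heat and apparent stoichiometry. A variant that carries more nucleotide could therefore be mistaken for one that binds poorly.

**2. How should she obtain suitable protein?**

She should remake all five proteins with high salt and no magnesium until the last column. Magnesium generally secures bound nucleotide, while salt probably loosens the dimer. Their individual effects are unknown, so she needs both changes.

Working at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol until gel filtration, she lyses in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. She washes the Ni-NTA resin with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then raises imidazole to 300 mM to elute. Overnight dialysis follows in 20 mM HEPES and 800 mM NaCl, with protease for a cleavable tag. After removing the protease, she reloads the resin in dialysis buffer and recovers cleaved protein with wash buffer. Finally, she gel-filters into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, omitting DTT for calorimetry.

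**3. What must she establish before calculating energies?**

A denatured aliquot of each protein should show no GDP or GTP by ion-pair reversed-phase HPLC at 254 nm. Untreated protein should be about 50 kDa by gel filtration with light scattering. She can then titrate 80 µM protein with 1–2 mM GDP and calculate ΔΔG = RT ln(Kd,variant/Kd,wild type). Even empty protein may fit to as little as half a site per molecule, so HPLC is her test of occupancy.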